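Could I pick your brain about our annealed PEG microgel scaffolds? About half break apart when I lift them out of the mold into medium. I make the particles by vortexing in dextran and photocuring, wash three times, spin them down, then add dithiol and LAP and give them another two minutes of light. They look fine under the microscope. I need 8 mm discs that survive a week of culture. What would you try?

I'd first leave more reactive groups for annealing. Assuming this is PEG-norbornene, particles cured near 1:1 thiol to norbornene look fine but have little left to bond with. Make them at 0.6 to 0.75 thiols per norbornene, raising the PEG content if they become too soft.

If you already do that, try these in order:

- Pack them tighter, since only touching particles bond. Mix in the annealing solution first, then spin at about 5,000 g for five minutes, remove all free liquid and press the paste into the mold.
- Check the dithiol dose, because an excess caps norbornenes instead of bridging them. Start with enough thiol for half to all of the remaining norbornenes, using fresh dithiol and 0.05 to 0.1% LAP.
- Cure more evenly. Keep discs about 1 mm thick and give each face two minutes at around 10 mW/cm².

Crumbling throughout suggests chemistry or packing, a loose underside suggests light, and a clean tear suggests handling. For that, use a removable silicone ring, flood with medium and float each disc onto a wide spatula.

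Compare three or four cell-free discs per condition, rocked overnight at 37 °C, then run the best for the full week. If they remain fragile, anneal directly in culture inserts so they never need lifting.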